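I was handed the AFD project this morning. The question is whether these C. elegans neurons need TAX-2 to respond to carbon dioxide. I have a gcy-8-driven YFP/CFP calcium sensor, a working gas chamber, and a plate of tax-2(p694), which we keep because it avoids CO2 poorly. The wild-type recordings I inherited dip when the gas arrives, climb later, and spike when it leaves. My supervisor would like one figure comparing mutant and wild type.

First I need to consider what p694 removes. It is a promoter deletion, and poor avoidance doesn't prove that AFD has lost all TAX-2. The late rise is enhanced in p694 but absent in the null, ot25, so the strain on my bench would lead me to call that rise TAX-2 independent. I need both alleles.

I'll cross the same sensor into each. Since gcy-8 expression depends on tax-2, the null will be faint, while p694 will give me a comparison at normal brightness. I must keep dim progeny and genotype them, or I could throw away the homozygotes I want. Then I'll confirm both alleles by sequencing.

At the microscope I'll measure resting brightness, lengthen exposures for the null, and give each mutant wild-type controls at its own settings. I'll aim for 10–20 worms per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2, plus mock switches.

One number per trace won't do. A pulse average can cancel the dip against the rise, and the maximum just reports the removal spike. I'll calculate (Rf − R0)/R0 from YFP/CFP three times. For the dip, R0 is 30–10 s before onset and Rf is 10–30 s after. For the rise, they are the last 30 s before onset and the last 30 s of the pulse. For the spike, they are 16–8 s before removal and 8–16 s after. I'll adjust these against my wild-type traces.

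Before writing "absent," I'll check that a wild-type-sized change would clear the noise in the dim recordings. I'll trust shared defects most. Neither allele should erase everything, and whatever survives in the null suggests another pathway. Why the alleles disagree is unresolved: leftover expression, other neurons, background, and sensor level are all candidates. AFD-specific rescue would help, once I've checked whether its promoter also needs tax-2.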